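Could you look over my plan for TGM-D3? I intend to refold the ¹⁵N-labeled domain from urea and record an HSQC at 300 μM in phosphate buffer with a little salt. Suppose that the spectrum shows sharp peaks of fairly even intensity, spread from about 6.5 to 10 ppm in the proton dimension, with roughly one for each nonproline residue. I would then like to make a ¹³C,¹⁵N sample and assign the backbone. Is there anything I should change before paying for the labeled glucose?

With that spectrum, you can keep your conditions as they are. A refolded domain needs a second look when its peaks bunch in the random-coil region and someone is about to call it disordered. TGM-D1, from the same protein, gives that appearance, yet shows many dispersed peaks at 20 μM in 10 mM CHAPS. For such a sample I would record those conditions before remaking anything, and test binding separately by watching the labeled partner without detergent.

Your peaks would already be dispersed and nearly all accounted for at working concentration. The dispersion indicates a fold, and the count leaves no large invisible portion to recover. Diluting fifteenfold would only cost you signal that the assignment experiments need.

Prepare the doubly labeled protein by the same refolding protocol and concentrate it to 300 μM in the same buffer. Record a quick HSQC to confirm that the new batch matches the first. Then collect the HNCACB, CBCA(CO)NH and HNCO, and assign the backbone without detergent.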